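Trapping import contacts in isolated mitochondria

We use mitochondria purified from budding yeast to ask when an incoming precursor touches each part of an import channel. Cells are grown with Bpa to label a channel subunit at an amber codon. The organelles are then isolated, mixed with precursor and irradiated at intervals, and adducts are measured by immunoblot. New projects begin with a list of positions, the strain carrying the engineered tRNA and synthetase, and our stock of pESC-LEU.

1. Read the vector sequence upstream of LEU2, as you should for any plasmid with this marker. In pESC-LEU, a tRNA3-Leu gene begins 463 nucleotides before the start codon. It is reported to strongly depress Bpa incorporation, so using the stock unchanged could hide brief contacts. Incorporation happens during growth and cannot be rescued after isolation.
2. Disable that gene before cloning, so every variant shares the correction. Check that HpaI and SfoI each cut once, remove the intervening piece and self-ligate the purified, blunt-ended backbone. If the sites are unsuitable, use inverse PCR and leave the LEU2 promoter intact.
3. Confirm the deletion by sequencing, and plate transformants without leucine to show that the marker survived.
4. Insert the tagged subunit and make single amber mutants. Test a few with and without 0.5 mM Bpa, because readthrough can also yield a working channel.
5. Require a Bpa- and light-dependent adduct at a known contact, since blank time points otherwise mean little.
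6. Compare one mutant on the original and corrected vectors if you need the effect's size, because the existing evidence is only qualitative.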